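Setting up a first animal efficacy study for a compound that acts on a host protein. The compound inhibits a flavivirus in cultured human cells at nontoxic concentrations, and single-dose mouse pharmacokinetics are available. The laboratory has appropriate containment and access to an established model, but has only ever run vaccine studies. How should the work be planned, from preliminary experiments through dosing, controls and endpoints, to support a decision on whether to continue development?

I would run one randomized, blinded study at exposures shown to cover the antiviral concentration, with stopping criteria agreed beforehand. Unlike a vaccine study, it depends on maintaining drug levels throughout infection.

First confirm that the compound engages the mouse target and works in mouse cells. Check your model too, because many flavivirus models use interferon-deficient animals, such as AG129 mice, which can hide host-directed activity even when the target seems unrelated to interferon. If yours does, compare drug with vehicle in bone marrow macrophages from that strain and from wild-type mice, checking that both support replication. Activity only in wild-type cells suggests interferon dependence, but strain background may also differ, so confirm with receptor blockade or a matched knockout. If confirmed, choose an interferon-competent model, or primary human cells if ordinary mice clear your virus too quickly.

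Next, dose three to five uninfected mice per group for five to seven days, measuring tolerability, drug levels and a tissue marker of target engagement. Aim for unbound troughs above the binding-corrected EC90, including in brain for neurotropic disease.

For efficacy, compare vehicle, three doses about threefold apart and a positive control validated in your model, plus uninfected treated animals. Eight to ten per group, with both sexes, is typical, but check against your historical variance. Start dosing around infection and make peak viremia the primary endpoint, supported by infectious tissue titers, weight and humane-endpoint survival.

Continue if a tolerated dose gives at least a tenfold, exposure-related reduction, then repeat with treatment delayed by one to two days. Failure with poor exposure calls for reformulation, whereas failure despite target engagement justifies stopping, provided the compound works in that strain's cells.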